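Dear colleague,

In mice with a disrupting cassette inserted in Sema6a, one class of retinal cell has stunted branches while its partner looks normal. Delete the gene outright and both suffer. The cassette probably lets some working message through, enough to make the partner seem independent of the gene.

Drugs can deceive us in that tissue too. The usual mixture for silencing rod and cone input can leave darkness signals trickling through, probably via incompletely blocked receptors, and an additional blocker largely removes them. With cassette and drugs alike, an impressive effect gets mistaken for a complete one.

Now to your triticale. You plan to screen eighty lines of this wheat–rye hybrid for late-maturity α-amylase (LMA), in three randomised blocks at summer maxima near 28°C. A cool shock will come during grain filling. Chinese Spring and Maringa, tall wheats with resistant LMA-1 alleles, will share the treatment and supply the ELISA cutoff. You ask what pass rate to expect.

You are asking those alleles to do what the cassette and the drugs were supposed to do, and abolish a response. Yet such wheats can express LMA after a summer shock, even where the encoded protein is truncated. That protein lacks its catalytic site, so here the leftover response may come from other loci. I suspect that your pass rate will be flattering, with susceptible triticales slipping beneath a raised cutoff. Wheat labs have mixed results, however, and triticale needs its own check.

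Since no marker will pick out a safe negative, go by past performance and add Hartog and Janz. Replicate them, your tall standards and susceptible controls, shocked and unshocked, every run. The new pair should change little, while shocked susceptibles read clearly higher; repeat the run if they don't. Then use only shocked Hartog and Janz for the cutoff, starting from mean log optical density plus three standard deviations and validating that for triticale.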